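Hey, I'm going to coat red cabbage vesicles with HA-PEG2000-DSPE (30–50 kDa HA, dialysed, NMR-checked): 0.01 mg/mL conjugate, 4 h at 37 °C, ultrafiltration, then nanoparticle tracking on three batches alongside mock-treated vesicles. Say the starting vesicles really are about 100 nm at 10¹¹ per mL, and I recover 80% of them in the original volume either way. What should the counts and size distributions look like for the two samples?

Recovering 80% in the original volume gives 8 × 10¹⁰ vesicles per mL, and coating does not itself change that number. At roughly 45 kDa, the conjugate is about 0.2 µM, supplying around 1,300 molecules per vesicle. Even partial insertion could add a hydrated layer that slows diffusion.

Uninserted conjugate might form micelles. At tens of molecules each, these could outnumber the vesicles, so visibility is the deciding question. Each would contain a few megadaltons of highly hydrated material, against roughly a hundred for a vesicle, and scatter hundreds of times less light or below. They should go undetected at settings suited to vesicles, especially after dilution for tracking. Inflating the count would require much of the conjugate to form large, dense aggregates, which is unlikely with such a bulky, charged headgroup. A conjugate-only blank would confirm this.

Both samples should therefore read about 8 × 10¹⁰ particles per mL after correcting for dilution. Mock-treated vesicles should remain near 100 nm. Coated vesicles should show a similar single peak shifted modestly upward, roughly to 110–140 nm depending on coverage, with substantial overlap and no distinct micelle peak. Sparse coating could give a shift too small to resolve.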